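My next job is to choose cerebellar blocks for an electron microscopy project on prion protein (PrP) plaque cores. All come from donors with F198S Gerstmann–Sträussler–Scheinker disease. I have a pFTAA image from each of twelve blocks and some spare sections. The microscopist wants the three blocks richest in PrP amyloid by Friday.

Ranking by fluorescence could send her the blocks richest in amyloid-β (Aβ). In this tissue, pFTAA can skip real PrP cores and label rims that are probably Aβ, even where tau is absent. The evidence is slim, so I will check adjacent sections with thioflavin S, mid-region PrP and Aβ stains, running a positive dye control and keeping formic acid off the dye slides. I will rank by 100 × thioflavin-positive, PrP-positive core area / sampled tissue area, excluding Aβ rims. A block that looks dim with pFTAA could still be our best.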